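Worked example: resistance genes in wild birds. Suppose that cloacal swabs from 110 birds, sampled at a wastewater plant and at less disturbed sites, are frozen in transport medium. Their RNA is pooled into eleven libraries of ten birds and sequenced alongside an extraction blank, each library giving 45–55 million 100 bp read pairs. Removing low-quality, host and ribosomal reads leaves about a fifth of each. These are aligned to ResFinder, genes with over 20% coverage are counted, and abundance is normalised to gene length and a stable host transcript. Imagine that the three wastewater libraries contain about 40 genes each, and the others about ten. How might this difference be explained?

The number of genes detected depends partly on sequencing depth, because extra reads can lift rare transcripts over the 20% coverage threshold. Could the wastewater libraries simply have been searched more thoroughly? Each library has 45–55 million read pairs and retains about a fifth, leaving roughly 9–11 million. Even if all three wastewater libraries were the deepest, their advantage would be only about 22%. Gene counts usually rise less than proportionally with depth, and even a proportional gain would turn ten genes into about twelve. Depth cannot account for forty.

The wastewater birds therefore carry microbes expressing a wider range of known resistance genes, with about four times as many detected per pool. Every pool contains ten birds and has been processed in the same way, so the counts can be compared directly.

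The most plausible explanation is exposure at the plant. Sewage brings together gut bacteria from many people, including those taking antibiotics, and birds feeding there swallow these bacteria along with their resistance plasmids. The bacteria may pass through the gut, colonise it or transfer genes to its residents, and each route could add resistance transcripts to a cloacal swab. The ten or so genes found elsewhere are an unsurprising background, since resistance also occurs naturally in gut and environmental bacteria.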